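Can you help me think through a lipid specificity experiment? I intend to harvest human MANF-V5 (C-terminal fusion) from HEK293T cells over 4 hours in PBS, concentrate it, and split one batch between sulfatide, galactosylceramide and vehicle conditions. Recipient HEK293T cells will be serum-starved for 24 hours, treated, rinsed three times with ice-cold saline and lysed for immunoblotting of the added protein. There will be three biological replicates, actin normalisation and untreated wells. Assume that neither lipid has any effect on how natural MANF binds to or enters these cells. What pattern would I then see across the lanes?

Splitting one batch gives every treated well the same input, so the first question is whether enough becomes cell-associated to detect. As a rough estimate, ten million producer cells might release 0.1 to 1 µg in four hours. At about 20 kDa, 200 ng in a 1 mL well is 10 nM. If 0.1 to 1% associates with the cells and a fifth of the lysate is loaded, each lane contains 40 to 400 pg, within reach of a sensitive V5 blot. Fluid uptake alone might give tenfold less. The medium is barely depleted, and any shortage of signal would affect all three conditions alike.

Carryover is smaller. Three rinses, each leaving roughly 2% of the liquid, reduce free protein about 100,000-fold, well below the estimated cellular signal. Surface-bound protein can survive saline, so the bands will represent binding plus uptake, but neither is affected by lipid under the stated assumption.

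The tag deserves consideration because it masks MANF's C-terminal RTDL sequence, weakening recognition by KDEL receptors. That helps secretion and could reduce baseline binding to recipient cells. To create a difference between lanes, however, tagging would have to introduce a lipid response that natural MANF lacks. V5 is short and has essentially no net charge, so it offers no obvious means of binding anionic sulfatide selectively. A shared change in intensity is much more likely.

The expected pattern is a V5 band near 20 kDa of similar, possibly faint, intensity in the sulfatide, galactosylceramide and vehicle lanes, with actin-normalised ratios to vehicle near one. Untreated wells should have no V5 band, and actin should be even. An anti-MANF antibody would additionally show endogenous protein in every lane, so anti-V5 is the appropriate probe.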